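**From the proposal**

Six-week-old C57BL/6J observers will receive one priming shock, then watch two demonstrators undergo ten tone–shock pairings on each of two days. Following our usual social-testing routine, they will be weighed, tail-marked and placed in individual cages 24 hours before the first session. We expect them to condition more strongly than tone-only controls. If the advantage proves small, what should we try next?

**Colleague's comments**

People will ask about this strain's age-related hearing loss, but at six weeks that is not a serious concern.

Before adjusting anything inside the chamber, look at the preparation inherited from another assay. How an organism spent the previous day can govern its response today, however well today is controlled. Microbiologists meet this with Acinetobacter: shaking the starter culture gives thinner biofilm the next day, probably because chemical messages between cells do not accumulate. Starter handling is therefore the thing to check before lengthening the assay.

For you, the corresponding choice is the individual cage. It will tend to lower the observers' freezing, and you might respond with extra sessions or harsher shocks while leaving the handicap in place.

The bacteria only tell us where to look. The relevant fact is that C57BL/6J observers isolated from just 24 hours before watching acquire fear more weakly, whatever isolation does for social interest. The evidence is limited and the reason unknown. Try group housing first, and preferably from the outset. Use fresh mice kept in stable fours for two to four weeks, apart from demonstrators, and house controls identically. Move each group intact to a clean cage the day before, reunite it between sessions, and allow only about 15 minutes alone between the last observation and conditioning.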